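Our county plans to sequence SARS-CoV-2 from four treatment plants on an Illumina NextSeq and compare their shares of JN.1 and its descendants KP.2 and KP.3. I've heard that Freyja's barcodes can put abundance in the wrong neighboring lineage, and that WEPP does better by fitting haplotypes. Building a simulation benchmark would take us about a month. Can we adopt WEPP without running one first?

Yes. For neighboring SARS-CoV-2 lineages in short-read wastewater data, WEPP is the right default. Freyja does misassign abundance among relatives, even with ample coverage. It also lists spurious minor lineages and can drop a parent that is still common. The misassignment most likely reflects real genomes differing from their lineage's root while sharing mutations with a neighbor. With WEPP, expect about 80% less abundance error on known mixtures, and sewage estimates closer to clinical proportions.

Do give it a complete, lineage-labeled mutation-annotated tree covering your collection period, as it too misses lineages absent from the tree. Keep the full cycle of selecting haplotypes, fitting, merging rare ones, adding neighbors and refitting. The defaults are a reasonable choice, including masking bases below Phred 20 and alleles below 0.5%, and merging haplotypes below 0.5%. Total the haplotypes by lineage once the fit has finished.

Save the simulation for the day you take on a different pathogen. Adopt WEPP now, with the same current tree for all four plants.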